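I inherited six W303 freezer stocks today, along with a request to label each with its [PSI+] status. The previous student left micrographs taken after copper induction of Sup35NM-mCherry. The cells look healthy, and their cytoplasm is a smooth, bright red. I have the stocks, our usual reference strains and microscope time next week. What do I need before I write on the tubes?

I need evidence that this reporter could have shown me a prion. Sup35NM-mCherry usually looks smooth in [PSI+] strains too, so all six remain undetermined. The brightness is no comfort, since the suspected, though unproven, cause is proteolysis that leaves soluble fragments glowing.

My main job is therefore to retransform with Sup35NM-GFP. Sup35NM-TagRFP-T would also serve, but nothing here requires red. I will give our [PSI+] and [psi-][pin-] references the same plasmid and add 50 µM copper sulfate to all eight cultures together. I will image as soon as the positive reference has distinct foci. Should it never develop them, a smooth stock tells me nothing.

For each stock, I will divide cells with foci by cells examined and set that against both references. Rings and rods get their own column, because they may be forming afresh in [psi-][PIN+] cells.

Before labeling anything, I will check for SDS-resistant Sup35 by semi-denaturing agarose electrophoresis, so that each label also rests on evidence independent of imaging.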